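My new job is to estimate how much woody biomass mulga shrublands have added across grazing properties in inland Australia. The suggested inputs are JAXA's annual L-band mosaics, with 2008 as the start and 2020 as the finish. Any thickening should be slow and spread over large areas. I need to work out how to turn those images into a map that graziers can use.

In southern African woodland, these products can show path stripes and sensor jumps that imitate growth, and experience says moisture cannot explain the whole jump. That gives me reason to check mulga.

I will align the sensors over stable stands, accepting that any real average growth there vanishes too. Then I will average several years at each end, giving less weight wherever a year produces outlying changes. This is serviceable, though not proven best, so I will also make unweighted and moisture-corrected maps. The graziers get whichever shows the faintest seams and least drift in separate stable stands.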